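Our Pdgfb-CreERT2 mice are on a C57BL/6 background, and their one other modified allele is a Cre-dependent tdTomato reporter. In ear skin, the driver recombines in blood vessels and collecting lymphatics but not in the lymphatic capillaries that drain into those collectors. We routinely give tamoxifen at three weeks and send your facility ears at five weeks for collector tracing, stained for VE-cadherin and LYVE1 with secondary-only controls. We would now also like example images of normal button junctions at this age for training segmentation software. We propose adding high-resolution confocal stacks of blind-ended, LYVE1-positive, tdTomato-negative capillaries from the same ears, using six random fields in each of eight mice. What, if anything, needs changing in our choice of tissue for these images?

These stacks will record where VE-cadherin sits along LYVE1-positive cell borders, so I need to know whether anything could make those borders abnormal or put the wrong structures in the training set.

A tdTomato-negative capillary could still be affected by its neighbours. It drains into recombined collectors and takes up fluid from recombined blood vessels, so failed drainage or leakage could alter its junctions. But what does recombination change in these mice? The only other modified allele is the reporter. No gene needed for valves, pumping or barrier function is deleted, so that route has no lesion to start it.

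That leaves tamoxifen and CreERT2 activity themselves. Direct Cre toxicity requires Cre in the cell, and the driver spares these capillaries. An indirect effect would need lasting dysfunction of vessels that are largely built by three weeks, following a transient exposure two weeks before harvest. Hormonal effects should also be waning by then. I can't claim that button frequency exactly matches untreated mice, but the software needs examples of what buttons look like, and a modest shift in their frequency wouldn't spoil those.

Could I pick the wrong structure? LYVE1-positive macrophages don't form tubes outlined by VE-cadherin. Blood vessels and collectors that escaped recombination would lack tdTomato, but requiring a blind end and LYVE1 excludes them. Confocal sectioning separates overlying vessels, and the secondary-only controls cover background specks from the detection antibodies.

Could buttons be absent or missed? They should be plentiful by five weeks and are resolvable by confocal. Some intermediate or zipper junctions belong at this age, and random fields will sample that variety. Forty-eight fields across eight mice is a reasonable starting set.

Nothing needs changing in the choice of tissue. I'll take the stacks from the same ears as proposed.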